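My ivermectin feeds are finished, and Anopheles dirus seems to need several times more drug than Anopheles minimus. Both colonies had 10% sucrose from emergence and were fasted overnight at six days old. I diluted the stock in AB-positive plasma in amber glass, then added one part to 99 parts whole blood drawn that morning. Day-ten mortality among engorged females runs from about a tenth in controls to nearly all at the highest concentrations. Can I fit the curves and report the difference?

Yes, go ahead with the ordinary analysis. A species comparison becomes misleading when the meal is plasma alone, which lessens ivermectin's killing of An. dirus and heightens its killing of An. minimus. Your plasma was only the diluent, and the mosquitoes drank 99% fresh whole blood. Likewise, vitamins continued until the fast can inflate the An. dirus LC50, which is why they are best stopped 48 hours after emergence. Yours received none.

For each species, use the counts of dead and engorged females to fit mortality = b + (1 − b) × C^h / (LC50^h + C^h). Here C is the final blood concentration, h is the slope and b is background mortality. Estimate b with the controls included, so that natural deaths are not credited to the drug. Losing around a tenth is normal on sucrose and gives no reason to repeat the work.

Report both LC50s and their ratio with confidence intervals. State the meal and diet, and note that the comparison describes these two colonies.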